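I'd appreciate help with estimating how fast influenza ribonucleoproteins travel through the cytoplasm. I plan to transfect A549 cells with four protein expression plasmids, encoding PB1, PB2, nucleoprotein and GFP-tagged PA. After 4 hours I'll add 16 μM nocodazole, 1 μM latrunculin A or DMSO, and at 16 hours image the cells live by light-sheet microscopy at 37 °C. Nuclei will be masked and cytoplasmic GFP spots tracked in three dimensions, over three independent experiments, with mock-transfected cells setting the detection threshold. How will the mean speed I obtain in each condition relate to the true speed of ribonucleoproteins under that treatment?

I'll begin with what these four plasmids can make. PB1, PB2 and PA form the polymerase, and nucleoprotein coats RNA. But an influenza ribonucleoprotein is built on a viral RNA whose conserved ends bind the polymerase, and nothing here supplies one. The plasmids' messenger RNAs lack that promoter, and nucleoprotein binding to cellular RNA does not substitute for it. M1 and NEP are also missing, so even assembled ribonucleoproteins would lack their normal route out of the nucleus.

What would the GFP show, then? It follows PA wherever PA goes. Assembled polymerase should be mostly nuclear and therefore masked, while free cytoplasmic PA should diffuse too quickly to give discrete tracks. Any spots would probably be aggregates of overexpressed protein or material associated with other organelles. Mock cells would set a threshold above autofluorescence, but these spots contain real GFP and would pass it.

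The drugs could make this look convincing, because aggregates and organelles also travel on microtubules and could slow in nocodazole. Twelve hours of exposure has other effects too. Nocodazole will arrest a substantial fraction of cells in mitosis, releasing nuclear GFP into the cytoplasm, while latrunculin A will cause retraction and rounding. Both could change which spots get tracked, although this is secondary to their identity.

So I expect your mean speeds to have no defined relationship to ribonucleoprotein speed in any condition, including DMSO, because those particles will be absent. I would use an established tagged-PA laboratory infection model, imaged after nuclear export begins, and confirm in fixed cells that the spots coincide with viral RNA by FISH, nucleoprotein and Rab11. I would add the drugs only for roughly the last hour, and keep your four-plasmid transfection as a control for spots that form without viral RNA.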